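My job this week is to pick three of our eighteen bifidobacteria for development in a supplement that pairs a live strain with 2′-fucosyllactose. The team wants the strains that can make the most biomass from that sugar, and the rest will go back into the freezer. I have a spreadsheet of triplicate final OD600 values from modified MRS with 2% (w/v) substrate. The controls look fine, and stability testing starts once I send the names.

Most people would sort the spreadsheet and take the top three. That could discard our best candidate, because yield can fall as this sugar rises, leaving a strain nearly half below its peak at 2%. Nobody knows how common that is, so I will check ours.

I will run 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% in biological triplicate for about 72 hours, keeping inoculum and medium strength fixed. Then I will shortlist on peak blank-corrected final OD, confirm those peaks in a fresh run, and send each name with its best concentration.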